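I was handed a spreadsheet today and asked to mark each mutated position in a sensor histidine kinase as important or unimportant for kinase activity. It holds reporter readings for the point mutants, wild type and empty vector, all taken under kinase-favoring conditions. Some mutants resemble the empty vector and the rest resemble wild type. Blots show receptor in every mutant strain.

What would entitle me to write "unimportant"? I would need to know that the enzyme runs at about its normal rate. These readings show only that it runs fast enough to control the reporter, and a small remnant of activity might manage that. The blots establish that protein is present. More cultures would just measure the same saturated response more precisely.

So the wild-type lookalikes go first in my purification queue, along with wild type and a negative control with alanine at the phosphoaccepting histidine. If there is an attached receiver domain, I'll change its accepting aspartate to alanine throughout.

I'll label equal amounts with [γ-32P]ATP at least three times, sampling while wild-type labeling is still linear. After SDS-PAGE, I'll divide background-subtracted radioactivity by Coomassie signal, fit against time, and divide each slope by wild type's.

My provisional cutoff is half, provided that lies outside wild-type scatter. Anything clearly below it is important, however healthy its reporter looked, and intervals crossing it stay unresolved. Until then, those rows will read "sufficient for reporter control; kinase contribution undetermined."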